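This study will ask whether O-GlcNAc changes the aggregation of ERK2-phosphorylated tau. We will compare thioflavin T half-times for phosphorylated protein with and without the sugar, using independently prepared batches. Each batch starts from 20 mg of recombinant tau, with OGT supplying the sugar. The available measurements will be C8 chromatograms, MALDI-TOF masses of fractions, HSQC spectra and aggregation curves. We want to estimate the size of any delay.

Sample preparation will determine whether the comparison is informative, since low sugar occupancy could hide a real effect. Splitting a phosphorylated stock and glycosylating half would seem well matched, but C8 cannot detectably enrich that product. We would be limited to the crude occupancy, despite a roughly 1.4-fold improvement in glycosylation.

We will therefore glycosylate first and collect narrow C8 fractions. Mean GlcNAc count will be the mass gain over identically labeled, unmodified tau divided by 203 Da. Poor fractions will be desalted, reglycosylated and separated again, aiming for a combined pool near two sugars per molecule. Only then will this pool and a mock-glycosylated control receive ERK2.

Before comparing aggregation, we will confirm similar phosphate counts, calculated as additional mass divided by 80 Da. Because sugar can reduce nearby phosphorylation, we will also calculate site occupancies from HSQC intensities as modified/(modified + unmodified).

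We will report the half-time ratio and its confidence interval across batches, together with occupancy. The samples remain mixtures, so a null result will not exclude an effect at full occupancy.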